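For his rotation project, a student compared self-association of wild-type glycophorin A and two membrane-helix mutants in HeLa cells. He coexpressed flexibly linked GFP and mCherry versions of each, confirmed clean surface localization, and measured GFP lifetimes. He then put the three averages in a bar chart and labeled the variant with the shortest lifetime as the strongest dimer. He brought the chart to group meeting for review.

The chart cannot support that ranking, because the shortest lifetime might be just as short without mCherry. A mutation remote from GFP can be accompanied by a baseline change comparable to FRET, however normal the localization looks. It is unclear how widespread this is, so he should test all three constructs.

In each session, he needs to image every variant with and without its acceptor under matching conditions. He should then plot E = 1 − τDA/τD, using amplitude-weighted lifetimes and taking τD from that variant's own GFP-only cells.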